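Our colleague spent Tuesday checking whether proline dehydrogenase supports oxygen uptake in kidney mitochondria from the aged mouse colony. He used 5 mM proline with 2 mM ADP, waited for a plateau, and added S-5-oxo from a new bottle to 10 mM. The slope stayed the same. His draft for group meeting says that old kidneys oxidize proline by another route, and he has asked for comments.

The conclusion does not follow, because this trace is also what you would expect if proline dehydrogenase drove the respiration. S-5-oxo at that dose inhibits mouse liver mitochondria but makes almost no difference to kidney respiration. Neither ageing nor another pathway is needed to explain it.

He should repeat the run with tetrahydro-2-furoic acid (THFA), which works in both organs, at 2, 5 and 10 mM. Proline must stay at 5 mM because it competes with the inhibitor, and glutamate, malate and succinate should stay out. A parallel liver preparation will show whether his S-5-oxo is active.

He should then examine proline-driven polarization. If it survives rotenone and atpenin A5, is lost with myxothiazol, and declines with THFA as respiration does, he should attribute the response to proline dehydrogenase.

Only one laboratory has documented this organ difference, and its cause is unknown, so the paired liver and kidney runs are worth having for our colony. Meanwhile, the claim of another route should come out of the draft.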